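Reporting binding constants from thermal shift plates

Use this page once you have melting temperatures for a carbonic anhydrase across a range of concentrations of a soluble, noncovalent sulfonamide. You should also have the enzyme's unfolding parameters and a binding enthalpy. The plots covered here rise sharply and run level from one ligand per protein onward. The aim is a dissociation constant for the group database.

1. Anchor the fit on the zero-ligand and first saturated points only. Equilibrium equations cannot produce the level stretch, which may reflect slow dissociation, and including it can make Kd ten or more times too large.

2. Secure that anchor by assaying active protein and sampling finely from half to twice its concentration, since errors there carry into Kd.

3. Apply Lt = (Ku − 1)[Kd + Pt/(2Ku)] at the anchor's Tm, because protein binds much of the added ligand. Lt and Pt are molar ligand and protein totals, and Ku = exp(−ΔGu/RTm), with ΔGu from your unfolding parameters and zero-ligand Tm. Apply the van 't Hoff correction so that entries share one temperature.

4. Redo the experiment at pH 5 with matching unfolding parameters. Anchoring has only a thin record, so it needs testing under weaker binding.

5. Remove protonation effects by dividing each result by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs belongs to the sulfonamide and pKz to zinc-bound water. Flag the entry unless they agree within roughly twofold.

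6. Add calorimetry near pH 10 for independent support, as neutral isotherms are too steep.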